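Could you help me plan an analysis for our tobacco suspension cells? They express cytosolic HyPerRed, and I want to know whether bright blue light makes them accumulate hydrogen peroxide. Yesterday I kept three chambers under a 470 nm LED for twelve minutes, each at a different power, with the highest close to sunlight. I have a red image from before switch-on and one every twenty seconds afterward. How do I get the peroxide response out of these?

Ordinarily you would read brightening as peroxide, but sustained blue light can bleach HyPerRed faster than oxidation brightens it. Expect roughly two flat minutes, then a fall, steepest at your highest power, even while peroxide accumulates. That timing rests on limited yeast evidence, so check it in tobacco.

Repeat each exposure identically with cells expressing peroxide-insensitive HyPerRed-C199S. Normalize every cell to its pre-light fluorescence, then divide each sensor value by the C199S mean for that power and time. Provided both probes bleach alike, peroxide appears as slower fading, giving ratios above 1.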